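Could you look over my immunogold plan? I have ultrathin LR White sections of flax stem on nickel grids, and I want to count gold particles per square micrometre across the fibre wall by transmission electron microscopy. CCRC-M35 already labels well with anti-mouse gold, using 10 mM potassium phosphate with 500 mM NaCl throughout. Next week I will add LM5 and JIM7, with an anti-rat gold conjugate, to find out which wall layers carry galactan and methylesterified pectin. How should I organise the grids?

A specific gold particle appears where a primary antibody bound its glycan and then stayed attached through the washes and the conjugate incubation. Your counts therefore depend on antibody retention as well as on the wall. The 500 mM NaCl that suits CCRC antibodies can make LM and JIM antibodies bind inconsistently, so copying your protocol could make a layer look poorer in pectin than it is. Give LM5 and JIM7 a buffer with 100 mM NaCl.

1. Make two bottles of 10 mM potassium phosphate, pH 7.2. Add NaCl at 29.2 g/L (500 mM) for CCRC-M35 and at 5.84 g/L (100 mM) for LM5 and JIM7.
2. Assign separate grids and separate rows of droplets to the two groups.
3. Block and apply primaries as usual, preferably in the matching buffer as a precaution.
4. Use 100 mM NaCl for every buffer wash of the LM5 and JIM7 grids.
5. Dilute the anti-rat gold in that buffer too, because the bound primary sits in it for the whole incubation.
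6. Keep each antibody's buffer the same for all stems, and report it with the counts.

Before counting in earnest, label replicate adjacent sections at both concentrations, with identical antibody lots, dilutions, times and imaging settings. Include known positive tissue and no-primary grids in each buffer, since less salt may leave more stray gold.

If specific counts recover at 100 mM, salt was limiting. If positive tissue has little gold in either buffer, examine the conjugate and primaries. If it labels well at 100 mM while a flax layer stays bare, that layer has few accessible epitopes, although the polymer could be masked.

This advice comes from limited experience with fluorescence labeling of Arabidopsis, and 100 mM is not a proven optimum. Your paired grids will show how much it matters for these antibodies.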